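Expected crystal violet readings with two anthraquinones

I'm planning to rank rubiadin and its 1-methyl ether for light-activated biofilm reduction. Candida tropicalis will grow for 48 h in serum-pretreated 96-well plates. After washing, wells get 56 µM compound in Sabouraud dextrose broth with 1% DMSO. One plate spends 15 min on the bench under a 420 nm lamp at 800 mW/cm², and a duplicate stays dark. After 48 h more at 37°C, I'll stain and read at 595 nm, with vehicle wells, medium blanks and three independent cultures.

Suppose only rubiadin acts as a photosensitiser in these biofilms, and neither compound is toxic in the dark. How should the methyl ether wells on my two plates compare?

The illuminated methyl ether wells will probably read lower than the dark ones, even though the ether is not a photosensitiser. They should be close to the illuminated vehicle wells.

An inactive compound would give matching plates if the light itself were harmless, but 800 mW/cm² for 15 min delivers 720 J/cm². Violet-blue light excites the yeast's own porphyrins and flavins, and hundreds of joules per square centimetre can injure or kill Candida without any added sensitiser. Heating is also a concern. Each well receives roughly 0.25 W, and amber Sabouraud broth absorbs at 420 nm. Retaining just a tenth of that energy would warm 200 µL by roughly 25°C, although the real rise depends on heat loss. The yellow ether could add a little heating of its own.

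The size of the drop is hard to predict, because survivors have 48 h to regrow and crystal violet also stains dead cells that stay attached. Any drop, however, could make the ether look like a weak photosensitiser if you simply compare the two plates.

Express each compound's blank-corrected reading relative to the vehicle wells on the same plate. The ether should then be near 100% on both, while rubiadin should fall under light. Before ranking them, run a vehicle-only pilot, measure the well temperature, and reduce the irradiance until lit and dark wells agree, so that light damage cannot mask the difference between compounds.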